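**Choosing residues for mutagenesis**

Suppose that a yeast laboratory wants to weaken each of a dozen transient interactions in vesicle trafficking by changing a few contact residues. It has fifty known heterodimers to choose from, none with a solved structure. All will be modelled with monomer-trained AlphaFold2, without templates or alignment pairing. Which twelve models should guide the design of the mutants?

Most people would take the twelve with the highest interface pLDDT. Among pooled models of this kind, however, that score is about as good as pTM, and both let more wrong poses through than interface energy does. A wrong model usually has well-folded chains in the wrong arrangement, so it directs mutations to the wrong residues.

To obtain the energy, relax each model with Rosetta FastRelax, keeping backbone and side chains constrained to their initial coordinates and switching off constraint ramping. Calculate the cross-interface binding energy in InterfaceAnalyzer with REF15. More negative values are better, and −16 Rosetta units is the first cutoff to try.

The size of the benefit varies from one laboratory to another. Before ordering primers, model two dozen comparable solved complexes, assign CAPRI grades, test the cutoff, and compare the ROC AUC of energy with those of the confidence scores and interface area. If none of these clearly matches energy, design the mutants from the twelve complexes whose models have the lowest energies.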